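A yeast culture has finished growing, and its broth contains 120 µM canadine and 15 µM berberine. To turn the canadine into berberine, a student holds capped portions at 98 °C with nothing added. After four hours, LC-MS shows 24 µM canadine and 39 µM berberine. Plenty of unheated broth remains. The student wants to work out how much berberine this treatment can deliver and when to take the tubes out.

Start from the chemistry. Canadine must lose four electrons to become berberine, but its signal disappears at the first step. Each original molecule is therefore unreacted, finished, or in a form that neither peak reports.

With molar substrate S, product P and starting values S0 and P0, conservation gives that unseen pool:

U = S0 − S − (P − P0).

Dividing by S0 and rearranging gives:

Net yield = (P − P0)/S0 = (1 − S/S0) − U/S0.

Consumption thus equals yield only when U is zero. Here consumption is 80%, yield is 20% and U is 72 µM. If U contains slowly oxidizing intermediates, future gains can reach S + U, far beyond the remaining 24 µM. Heating for 36 hours can give roughly four times the early product.

So heat replicate capped aliquots with equal air headspace, sampling at 0, 4, 12, 24, 36 and 48 hours. Stop when berberine no longer rises beyond replicate error across many hours, and only then count U as loss. Net yields range from roughly a third to 80%, so measure this broth's own. The intermediates are inferred; check that late berberine gains exceed canadine losses.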